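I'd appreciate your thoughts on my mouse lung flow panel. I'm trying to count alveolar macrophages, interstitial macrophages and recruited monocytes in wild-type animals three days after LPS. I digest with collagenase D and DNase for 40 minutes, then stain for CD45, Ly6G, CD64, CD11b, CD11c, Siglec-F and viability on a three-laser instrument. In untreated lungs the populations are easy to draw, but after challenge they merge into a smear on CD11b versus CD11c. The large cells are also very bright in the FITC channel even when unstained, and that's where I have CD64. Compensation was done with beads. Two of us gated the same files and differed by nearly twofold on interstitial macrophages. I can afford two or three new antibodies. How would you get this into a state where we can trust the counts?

Your biggest problem is CD64 in FITC, where macrophage autofluorescence swamps the marker you most need. The smear is also partly real, since LPS raises CD11b on alveolar macrophages while recruited monocytes gain CD64 and CD11c. I would stop using that plot to define populations.

1. Buy CD64 in a bright colour such as APC or PE-Cy7, plus Ly6C and MerTK in whichever channels remain, giving MerTK a bright one. Leave FITC empty to measure autofluorescence. Titrate on inflamed lung, with Fc block.
2. Gate live CD45-positive singlets, keeping scatter gates generous. Remove Ly6G-positive neutrophils, then eosinophils, which are Siglec-F-positive but low for CD11c and CD64.
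3. Define resident alveolar macrophages as CD64-positive, Siglec-F-high and CD11c-high, regardless of CD11b.
4. Among the remaining CD11b-positive cells, call Ly6C-high, MerTK-low cells monocytes, and CD64-positive, MerTK-positive, Ly6C-low cells interstitial macrophages. Report the intermediates separately, as they probably explain much of your twofold disagreement.
5. Keep beads for antibody compensation, but check the matrix on single-stained cells. Set CD64, MerTK and Ly6C boundaries with fluorescence-minus-one controls from LPS-treated lung, because compensation does not remove autofluorescence.
6. Add counting beads and report cells per lung or a consistent lobe, since neutrophil influx distorts percentages. Your digest is reasonable, so keep it fixed, and aim for at least 1,000 interstitial macrophage events.

Pilot this on two untreated and two challenged mice. Agree a gating template, then both analyse coded files independently, aiming for counts within 10 to 15%. If you still disagree, compare counts at each gate to find where you diverge. Backgating onto the empty FITC channel is a useful check, since very bright cells in the interstitial gate suggest alveolar contamination.

At day three, that gate will also contain recruited macrophages, some from the airspaces, so "Siglec-F-negative macrophages" is the safer label. If location matters, analyse lavage separately and give intravenous anti-CD45 in another colour three minutes before culling to exclude blood monocytes.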